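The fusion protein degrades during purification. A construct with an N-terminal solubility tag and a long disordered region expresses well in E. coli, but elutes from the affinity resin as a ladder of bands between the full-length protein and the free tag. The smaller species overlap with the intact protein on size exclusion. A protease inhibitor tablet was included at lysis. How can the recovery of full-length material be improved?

The most reliable fix is to put a second affinity tag on the C-terminus and purify using both ends in turn. The ladder indicates truncation within the disordered region, and every fragment that keeps the N-terminal tag binds your resin. With an MBP fusion, for example, add a C-terminal His tag (removing any N-terminal one), then run nickel followed by amylose.

To reduce the losses themselves, find out when the fragments appear. Boil freshly harvested cells directly in SDS sample buffer and compare them with cleared lysate and eluate on a blot against the N-terminal tag.

- If the ladder grows after lysis, proteases in the extract are responsible. Supplement the tablet with 1 mM fresh PMSF and, if the resin tolerates it, 1 mM EDTA, since many tablets leave metalloproteases active. Keep everything cold, bind for only about 30 minutes, wash thoroughly with 0.5 to 1 M NaCl and finish the same day.
- If the ladder is already in the cells, degradation during expression is likeliest. Compare a two-hour induction at 30 to 37 °C with overnight expression at 16 to 18 °C, using a BL21 derivative. Choose by the proportion of intact protein.
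- If the cellular pattern persists under all conditions, translation may be stopping early. Look for rare codon clusters and try a Rosetta strain or a codon-optimized gene.

With the existing construct, try ion exchange with a shallow salt gradient over 20 to 30 column volumes, because fragments that overlap in size often differ in charge. Collect small fractions and pool only after running a gel.

If degradation after lysis remains severe, lyse in 6 M guanidinium chloride and purify by His tag under denaturing conditions, which stops nearly all proteolysis. The disordered region needs no refolding, although the solubility tag and any folded domains will.

Before freezing single-use aliquots, set a little aside overnight at room temperature. New bands the next morning mean a protease is still copurifying.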